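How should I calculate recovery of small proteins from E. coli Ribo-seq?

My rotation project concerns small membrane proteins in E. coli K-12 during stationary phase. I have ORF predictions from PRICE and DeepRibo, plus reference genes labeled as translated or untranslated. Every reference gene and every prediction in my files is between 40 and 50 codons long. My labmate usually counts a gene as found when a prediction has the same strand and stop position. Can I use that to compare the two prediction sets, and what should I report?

Two uninterrupted ORFs that end at the same stop on the same strand are in the same frame, and the shorter lies entirely inside the longer. How much they overlap therefore depends only on their lengths.

That causes trouble when a caller reports a tiny piece of a long bacterial gene, as PRICE and Ribo-TISH often do. The stops agree although most of the gene is missing, which is why general benchmarks should require something like 70% reciprocal overlap.

In your files, the worst possible pairing is 40 codons against 50. The shared region then covers 80% of the longer ORF and all of the shorter one. Every stop match already clears 70%, so go ahead with your labmate's approach.

1. Make sure that all files use the same assembly and coordinate convention, including whether the stop codon is part of the interval.

2. Give each ORF a key made of chromosome, strand and stop position. In BED format, the stop is at the end coordinate for plus-strand ORFs and at the start coordinate for minus-strand ORFs.

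3. Remove duplicate keys within each prediction set, so that alternative starts do not count a gene twice.

4. Calculate sensitivity as the number of translated reference genes whose key appears among the predictions, divided by all translated reference genes.

5. Calculate specificity as the number of untranslated reference genes whose key is absent, divided by all untranslated reference genes. Don't score predictions outside your reference set, since they may or may not be real.

Report both measures for each program, with the underlying counts, and say that they apply to this size range. A match won't tell you which of two nearby start codons the cell uses. If that becomes important, you will need further evidence, such as initiation-site profiling.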